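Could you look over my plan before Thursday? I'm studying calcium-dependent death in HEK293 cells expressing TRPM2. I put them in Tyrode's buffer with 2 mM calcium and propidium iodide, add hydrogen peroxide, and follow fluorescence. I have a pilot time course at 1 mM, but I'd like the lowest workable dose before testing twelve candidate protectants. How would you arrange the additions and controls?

Your present order is fine, so leave calcium in the buffer throughout.

With calcium-dependent killing, I first ask whether the trigger stays dissolved alongside calcium. Farnesyl pyrophosphate, for example, can precipitate, and people conserving it give cells 10 minutes with the lipid in calcium-free saline before starting the response with 2 mM CaCl₂. Your trigger is hydrogen peroxide, which stays dissolved in Tyrode's at these doses. Delaying calcium would recover no lost reagent.

Here is what I would do.

1. Prepare fresh peroxide and make twofold dilutions downward from 1 mM final.
2. Keep cell numbers equal, because cells consume peroxide.
3. Record a baseline, add peroxide, and read for the period your pilot suggests.
4. Include untreated wells, detergent-lysed wells and cells lacking TRPM2.
5. Choose the lowest dose that gives a reproducible rise, then repeat after preincubating with each candidate or its vehicle.

For any candidate that protects, check whether it simply destroys peroxide or chelates calcium before attributing the effect to the channel.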